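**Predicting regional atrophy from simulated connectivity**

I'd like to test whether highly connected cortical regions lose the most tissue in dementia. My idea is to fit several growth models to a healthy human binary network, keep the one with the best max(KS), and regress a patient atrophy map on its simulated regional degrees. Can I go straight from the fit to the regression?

No. Your regression depends on which regions are hubs, and max(KS) compares only distributions. Well-scoring human models can misplace hubs and lack most long within-hemisphere connections.

First get the Spearman correlation between simulated and measured degrees. Add the fractions of real edges recovered and generated edges that are false, split at 30 and 90 mm. Benchmark against models using smoothed random maps and against pairs of real people.

Unless placement beats the random maps and approaches person-to-person agreement, run your atrophy regression on the measured degrees.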